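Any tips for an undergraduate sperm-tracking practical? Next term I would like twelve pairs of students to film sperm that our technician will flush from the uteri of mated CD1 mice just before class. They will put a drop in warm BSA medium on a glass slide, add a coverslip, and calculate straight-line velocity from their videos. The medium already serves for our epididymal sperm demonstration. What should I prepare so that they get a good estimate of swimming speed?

Prepare the glass a day ahead. Your demonstration works with sperm that seldom stick, but about three quarters of freshly ejaculated mouse sperm attach to glass by their heads, either persistently or in spells, even with BSA. Students would see plenty of beating tails and very little travel.

Pairs who tracked every motile cell would get low speeds, roughly half the free value if half stayed attached. Pairs who picked only swimmers would be measuring a subset. Letting the sample sit won't rescue the class, since many cells still attach strongly after two hours in capacitating conditions.

Here is what I would do.

1. Heat 0.5 g of agarose in 100 mL of purified water until it dissolves. Coat the coverslips as well as the slides, and dry everything overnight.
2. Use spacers to give chambers about 20 µm deep, the same for every bench.
3. Rehearse with a fresh uterine flush, as the coating may leave some cells attached. Don't substitute the epididymal sample, which will look fine on either surface.
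4. Put half of that flush in a coated chamber and half in a plain one, keeping the class medium and the depth the same.
5. Inspect about 200 motile sperm in each, and divide the number held by the head by the total inspected. Make sure, too, that the tails are no more sluggish on agarose.
6. In class, teach students to recognise a fixed head with a beating tail. Have them calculate straight-line velocity as the distance from the start of a track to its end divided by elapsed time, and hand in the attached fraction with it.

If the rehearsal shows few attached cells and a healthy beat on agarose, coat enough glass for all twelve pairs, plus spares, and run the practical on that.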